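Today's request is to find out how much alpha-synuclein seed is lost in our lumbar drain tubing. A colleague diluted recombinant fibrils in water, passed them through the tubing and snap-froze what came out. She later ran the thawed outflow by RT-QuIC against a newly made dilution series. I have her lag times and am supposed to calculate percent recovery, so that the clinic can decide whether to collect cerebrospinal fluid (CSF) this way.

A quick calculation could overstate recovery and hide real losses. Only the outflow was frozen dilute, and freezing fibrils in water can shorten lags markedly, most at low concentrations and increasingly with repeated cycles. I'll repeat this with input and outflow both unfrozen, adding frozen input to check whether our preparation is affected.

Seeds in CSF seem to escape that shift, but CSF hastens seeding in some assays and hinders it in others. I'll therefore spike several donors' seed-negative CSF equally, beside water, and calibrate each outflow in its own donor's fluid. Amounts compared between donors remain rough.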